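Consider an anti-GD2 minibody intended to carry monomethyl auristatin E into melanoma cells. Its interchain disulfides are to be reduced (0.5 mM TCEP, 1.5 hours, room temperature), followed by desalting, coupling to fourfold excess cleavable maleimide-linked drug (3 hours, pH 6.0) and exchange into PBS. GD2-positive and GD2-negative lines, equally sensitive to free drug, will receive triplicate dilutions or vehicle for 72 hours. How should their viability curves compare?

The drug is attached through cysteines freed by reduction, and the variable domains that bind GD2 also contain disulfides. Could the chemistry damage or block the binding site? For that to erase targeting, TCEP would have to open those internal bonds in much of the preparation, or the drug would have to attach close to the binding loops. Neither is likely here. The variable-domain disulfides are buried within the fold and largely resist 0.5 mM TCEP at room temperature without a denaturant. The exposed interchain bonds lie in the hinge, away from the binding sites, and the paired CH3 domains hold the dimer together once they are opened. At pH 6.0, maleimide strongly favours thiols over lysines, so a fourfold excess should place a few drugs on the hinge and leave GD2 binding largely intact.

The curves should therefore separate clearly. GD2-positive cells will bind and internalise the conjugate, cleave the linker and release auristatin E, which disrupts microtubules. Seventy-two hours allows mitotic arrest and death, giving a sigmoidal fall in viability relative to vehicle. GD2-negative cells should stay near vehicle levels over much of that range, declining only at high concentrations through nonspecific uptake or traces of released drug. Because both lines are equally sensitive to free drug, the substantially lower IC50 in the positive line will reflect GD2-directed delivery.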